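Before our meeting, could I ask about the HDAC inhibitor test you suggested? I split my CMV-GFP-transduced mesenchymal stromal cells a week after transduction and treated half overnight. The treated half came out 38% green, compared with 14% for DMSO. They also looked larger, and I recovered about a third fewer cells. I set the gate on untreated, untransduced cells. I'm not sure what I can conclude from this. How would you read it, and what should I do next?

Your result fits partial CMV silencing, but doesn't establish it yet. HDAC inhibitors can make MSCs larger and more autofluorescent, so negative cells may have crossed a gate set on untreated cells. Cell loss alone can't explain it: even if every missing cell were negative, 14% would rise to only about 21%.

Before we meet, plot GFP against an empty neighboring channel, such as PE, in your existing files, and compare cells of similar scatter. Autofluorescence tends to follow a diagonal, whereas real GFP separates toward the GFP axis.

Then repeat with transduced and untransduced cells, each given DMSO or inhibitor. Include a viability dye, cell counts and a lower dose, since the poorer recovery could reflect death or arrest. Gate each sample against its matching untransduced control.

If the increase disappears, it was background, and I'd work on transduction efficiency. If it persists, more cells carry the vector than were visibly expressing it, although the drug could be boosting weak CMV activity as well as reversing silencing. Vector copy number qPCR on sorted, untreated GFP-negative cells would confirm that they carry it. In that case, I'd switch to EF1a or PGK, because the inhibitor's effect is usually temporary and it can alter MSC differentiation.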